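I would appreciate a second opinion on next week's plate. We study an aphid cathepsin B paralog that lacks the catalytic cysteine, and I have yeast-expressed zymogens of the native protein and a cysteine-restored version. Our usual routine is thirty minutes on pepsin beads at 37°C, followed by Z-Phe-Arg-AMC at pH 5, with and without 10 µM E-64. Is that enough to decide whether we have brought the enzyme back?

Your routine could miss a success. A restored paralog may peak within minutes and then degrade itself, and its remaining substitutions mean that E-64 need not silence it.

Run native and restored proteins side by side on the beads at pH 4 and room temperature, sampling heavily during the first five minutes and continuing to thirty. Stop with 10 µM pepstatin A, remove the beads, and read without delay. Begin with roughly 70 nM enzyme, 25 µM substrate and 2 mM DTT, and extend your pH range past 6.

You have brought it back if initial slopes repeatedly climb with processing and enzyme dose while the native protein and a pepsin-only mock stay flat. Make sure a gel shows that the native protein was processed and is still there, then confirm cleavage of a protein substrate with pepstatin present.

Keep the E-64 wells, with vehicle wells preincubated equally long, but don't let weak inhibition or failed probe labeling veto that result. Too little is known to predict your enzyme's sensitivity, so measure it from 0.01 to 100 µM.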